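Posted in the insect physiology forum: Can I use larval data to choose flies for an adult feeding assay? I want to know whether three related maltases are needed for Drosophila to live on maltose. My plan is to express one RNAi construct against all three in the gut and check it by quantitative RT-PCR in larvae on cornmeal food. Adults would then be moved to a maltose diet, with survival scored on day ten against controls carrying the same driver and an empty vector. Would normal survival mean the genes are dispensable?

Top answer: You need adult measurements before saying that. Silencing of several genes at once varies with growth conditions or life stage in some fungi. In Botrytis cinerea, a construct that knocks down five xylanases in tomato-extract culture knocks down just three in tomato leaves, with two exceeding wild type. Flies are not an established case, but a similar shift would leave your adults digesting maltose with a supposedly silenced enzyme.

Dissect guts from knockdown and control adults after ten days on maltose, plus an earlier batch taken before deaths begin. Use at least three biological replicates, and run the larval samples alongside them.

Amplify each maltase with primers outside the RNAi fragments. Subtract the mean quantification cycle of stable reference genes to get ΔCq, then subtract the ΔCq of controls matched for diet and age. That gives ΔΔCq, and expression is 2^(−ΔΔCq) at near-perfect efficiency. Keep the three results separate.

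If one escapes, start by trying another fragment or a deletion, and remeasure all three. Don't call the family dispensable while any member remains unsuppressed.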